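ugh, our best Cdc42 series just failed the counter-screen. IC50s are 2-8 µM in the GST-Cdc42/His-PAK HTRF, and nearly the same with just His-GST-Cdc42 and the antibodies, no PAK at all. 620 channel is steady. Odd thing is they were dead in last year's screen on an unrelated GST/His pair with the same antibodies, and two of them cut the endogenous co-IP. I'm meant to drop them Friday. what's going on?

My bet is that they bind Cdc42, so don't drop them on this result. Your counter-screen contains the target, so one binding event could lower both signals with the same IC50. GST dimerises, so some signal may pass between molecules whose association a ligand could alter, though that mechanism is unproven. The steady 620 and clean unrelated pair argue against detection interference, and the co-IP supports real activity.

The less welcome possibility is that they unfold, aggregate or covalently modify Cdc42, or strip its Mg²⁺ and nucleotide. The stocks could also have changed since last year, and metal contamination in a new batch can disturb His detection.

Before Friday, run curves of current stock and fresh powder against His-GST without Cdc42, using the same protein concentration, antibodies and buffer as your counter-screen. Failing that, use last year's pair at matched signal. Then test the two co-IP actives and an inactive analogue by SPR or MST on tag-cleaved, GMPPNP-loaded Cdc42, titrating as high as solubility allows. If neither is available, try a thermal shift, where strong destabilisation would be a warning. Also repeat the HTRF with 0.01% Triton X-100, 1 mM DTT and 5 mM MgCl₂ added separately. Lost potency suggests aggregation, reactivity or chelation, respectively.

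Keep the series if the Cdc42-free control is flat and they bind directly, even with a Kd well above the IC50. Then confirm PAK displacement by pull-down, since this HTRF can't establish it, and test Cdc42 signalling in cells. If fresh material hits the tag control at similar concentrations and shows no binding, drop it.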